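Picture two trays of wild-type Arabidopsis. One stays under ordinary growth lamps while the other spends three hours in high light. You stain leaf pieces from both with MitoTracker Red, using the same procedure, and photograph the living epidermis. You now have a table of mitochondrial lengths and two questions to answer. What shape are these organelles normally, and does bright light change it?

A quick write-up would call the control lengths normal, and could thereby describe rounded organelles as naturally elongated. This dye can make mitochondria appear larger and longer than genetically encoded labels do. Your controls were stained too, and repeating them would only repeat the bias.

So answer the first question with unstained plants that stably express a mitochondrial fluorescent protein. Keep to the epidermis, match the light history, take a median length per plant and average the medians. Confirm the shape with a reporter aimed at another mitochondrial compartment.

How far off is the dye? The evidence is too slight for a general figure. Find your own by handling two sets of reporter plants identically, omitting only the dye from one. Measure both through the reporter and calculate 100 × (stained / mock − 1), with a confidence interval across plants.

Your second question fares better. Because both trays were stained alike, strong elongation under high light can still show through. You may report that change, but confirm its magnitude in the reporter plants.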